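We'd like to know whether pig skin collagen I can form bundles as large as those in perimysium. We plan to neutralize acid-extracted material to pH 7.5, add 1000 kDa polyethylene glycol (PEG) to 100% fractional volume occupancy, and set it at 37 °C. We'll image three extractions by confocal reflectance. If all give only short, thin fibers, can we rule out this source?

You would be judging what a material can build from a single assembly environment. A space-filling additive can push molecules together while also thickening the liquid through which they must travel, so full occupancy needn't mean the largest possible structures. Small fibers could reflect your choice of polymer, and you might discard a usable collagen.

My grounds come from rat-tail collagen. There, at 100% occupancy, 8 kDa PEG makes long, thick bundles that cold gelation at 4 °C doesn't rival. Larger PEG gives smaller fibers, down to short microfibers at your size, possibly owing to viscosity. Uncrowded gels are finer still. That pig collagen follows this order is only a suspicion.

To settle it, split each extraction among 8 kDa PEG, 1000 kDa PEG and no PEG, all at about 1.1 mg/mL collagen. For 8 kDa, test around a final 200 mg/mL, and include rat-tail collagen as a positive control. Set for an hour at 37 °C, wash twice, and measure everything identically. If polymer size is the obstacle, your collagen should bundle in the 8 kDa wells.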